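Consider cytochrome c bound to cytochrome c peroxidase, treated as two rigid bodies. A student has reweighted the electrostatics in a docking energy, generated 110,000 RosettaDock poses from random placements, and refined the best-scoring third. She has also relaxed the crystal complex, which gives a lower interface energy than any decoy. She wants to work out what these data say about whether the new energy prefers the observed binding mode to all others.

Start with how a decoy arises. A short search stays near its initial placement, and refinement captures it only within about 3–4 Å interface RMSD of a funnel. If each attempt reaches a given funnel with probability p, then N attempts miss it with probability (1 − p)^N, approximately exp(−Np). In six rigid-body dimensions, p can be tiny even for a deep funnel. The relaxed native, however, is placed in its funnel by construction. Missing rivals therefore favours a pass. Polishing cannot supply distant basins, and when Np is small, both halves of a run will usually agree in missing them.

We need sampling that can leave one basin and settle in another. Heat permits escape and cold permits settling, so couple them through replica exchange, accepting swaps with probability min{1, exp[(1/kTi − 1/kTj)(Ei − Ej)]}, where E is each replica's energy and kT its thermal energy. The procedure follows.

1. Use unbiased, low-resolution rigid-body moves at three pilot-selected temperatures, from mostly bound to mostly unbound. Seek overlapping energies and about 25% swap acceptance.
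2. Unbound partners drift, so penalise centre separation harmonically beyond the sum of their largest centre-to-surface distances plus 8 Å.
3. Run four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Contact rewards overfavour large interfaces, but capping erases local differences, so cap two runs at −10 Rosetta units.
4. Remove the hottest level and interchain scores above +10. Coarse ranking is unreliable, so refine everything else.
5. Run 1,000 identical refinements of the same monomers superimposed on the crystal complex.
6. Plot complex-minus-separated energy against interface RMSD for both sets.

A clearly deeper non-native basin means failure. A clearly lowest native passes only with repeated binding and unbinding, agreeing runs and dense funnels. Otherwise the result is inconclusive. Because the coarse score guides sampling, any pass remains provisional.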